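A contribution can stay invisible until a second pressure makes it decisive. In HeLa cells, an alarm raised by double-stranded RNA in internal vesicles barely kills by itself. When another sensor halts protein synthesis, a short-lived protective protein runs down and that alarm becomes lethal. Testing it alone underestimates it, because the cell still has protection in hand.

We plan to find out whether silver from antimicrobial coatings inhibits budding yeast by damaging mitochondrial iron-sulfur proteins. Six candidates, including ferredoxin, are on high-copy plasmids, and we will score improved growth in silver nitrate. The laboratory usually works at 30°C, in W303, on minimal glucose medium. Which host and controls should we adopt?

Here too, a single factor would be judged in an otherwise robust system, whose reserves can conceal its importance.

| HeLa cells | Yeast screen |
|---|---|
| Vesicle alarm | Extra candidate protein |
| Ample protective protein | Probable spare mitochondrial capacity |
| Halted protein synthesis | Mild mitochondrial defect |
| Alarm judged harmless | True target judged irrelevant |

The match is one of logic, and cannot tell us which defect to choose. That knowledge comes from copper. Extra ferredoxin protects BY4741, which is defective in the respiratory regulator Hap1, but not W303 or cells with HAP1 restored. Antioxidant defects are no substitute: losing methionine sulfoxide reductases abolishes rescue, and losing SOD2 reverses it.

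For silver, masking is only a suspicion, so pilot ferredoxin against empty vector in both BY4741 and W303. Titrate silver in each to slow growth clearly, include metal-free cultures, and run three independent experiments. If rescue appears only in BY4741, screen there. To stay with W303, test partly disabled alleles at a dose that barely inhibits the wild type.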